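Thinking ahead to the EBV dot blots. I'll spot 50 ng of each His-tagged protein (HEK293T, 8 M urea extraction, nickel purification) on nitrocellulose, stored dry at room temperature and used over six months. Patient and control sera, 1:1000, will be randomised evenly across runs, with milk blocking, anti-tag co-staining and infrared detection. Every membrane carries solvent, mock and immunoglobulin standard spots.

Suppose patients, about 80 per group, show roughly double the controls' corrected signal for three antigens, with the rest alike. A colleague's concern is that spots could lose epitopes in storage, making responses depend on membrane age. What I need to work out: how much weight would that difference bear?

Let's follow one protein molecule. It is made in a HEK293T cell, unfolded in 8 M urea, captured on nickel and stuck to nitrocellulose, where it dries within minutes. Then it waits for days or months. With little water and no freedom to move, it sees almost no proteolysis, though it may slowly oxidise. Finally we wet it, block it and offer it serum. It lost most of its fold at extraction, so it mainly presents linear epitopes, which generally keep well when dry.

Suppose some do fade. To manufacture a twofold difference, we would need the controls' membranes to have, on average, half the reactivity of the patients' membranes. But we have randomised both groups evenly across runs, so our molecule is equally likely to meet either kind of serum at any age. Even if it lost half its reactivity by month six, both groups would be scaled alike and the ratio would hold. We would get more scatter and perhaps lose weak responses into background, which tends to hide differences. The tag and immunoglobulin standards need not track the decay of a particular epitope, so it is the randomisation that protects us here.

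Now let's ask whether patient serum could simply be stickier, or richer in IgG. We would then expect many spots to rise, and reactivity to host contaminants should also appear on the mock. Three antigens doubling after correction while the rest stay level doesn't fit that.

We can put substantial weight on the difference. With about 80 per group, it is good evidence that patients have roughly twice the antibody binding to those three antigens in their urea-treated form. Membrane age is not a credible explanation, and we can run the plan as it stands.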